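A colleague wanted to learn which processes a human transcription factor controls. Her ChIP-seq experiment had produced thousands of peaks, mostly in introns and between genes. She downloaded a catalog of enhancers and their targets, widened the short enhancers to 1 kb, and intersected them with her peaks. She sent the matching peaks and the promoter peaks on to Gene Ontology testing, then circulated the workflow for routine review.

The most important correction is to restore the peaks that the intersection removed. Enhancer catalogs are very incomplete, so a peak without a recorded target may still regulate something. Discarding such peaks costs enough sensitivity to cancel the benefit of having links at all. Proximity alone is also imperfect, because enhancers can skip intervening genes.

She should assign peaks within 5 kb of a transcription start site to the nearest gene, distal peaks in linked enhancers to all their listed targets, and every other peak to the gene with the nearest start site. No peak should finish without a gene.

She should also undo the widening. Padding lets neighboring sequence inherit an enhancer's targets, and it hurts much more often than it helps.

The test should then adjust for the length of sequence assigned to each gene, as Poly-Enrich does. Relative to plain nearest-gene assignment, she can expect a clear gain for distal peaks and a modest one with promoters included. Individual peak-gene pairs will still need stricter, cell-matched evidence.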